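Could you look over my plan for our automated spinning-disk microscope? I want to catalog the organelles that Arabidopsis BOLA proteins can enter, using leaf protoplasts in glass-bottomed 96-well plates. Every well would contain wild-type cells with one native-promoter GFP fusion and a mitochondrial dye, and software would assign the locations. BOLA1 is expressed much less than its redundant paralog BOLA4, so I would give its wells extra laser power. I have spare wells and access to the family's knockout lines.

Your catalog would list BOLA1 as plastid-only and miss mitochondria. In wild-type protoplasts, they stay unlabeled even at power that saturates the plastids, but knocking out BOLA4 or using a strong promoter reveals them.

Fill the spare wells with BOLA4-knockout protoplasts carrying the same native-promoter fusion, and acquire both genotypes identically, exposing for mitochondria. Add strong-promoter BOLA1-GFP in wild type, plus dye-only wells for thresholds. Wild-type mitochondria probably contain a little BOLA1. These wells show only where it can go, so give the catalog a condition column and fill it in for every location.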